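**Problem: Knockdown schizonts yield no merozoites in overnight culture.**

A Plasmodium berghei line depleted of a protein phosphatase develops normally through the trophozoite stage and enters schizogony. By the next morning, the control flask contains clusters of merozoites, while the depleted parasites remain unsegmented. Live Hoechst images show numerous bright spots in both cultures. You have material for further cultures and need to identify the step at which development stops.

**Likely causes.** The block could lie in replication, chromosome segregation, the final nuclear division or segmentation. Numerous spots do not establish that nuclei have divided. Chromosomes segregate inside an intact envelope, so one arrested nucleus may display several spots. Calling them nuclei can make a nearly complete block look mild.

**Procedure.**

1. Smear both cultures every two hours, continuing after the controls mature so that you can recognize a delay.
2. Stain with Giemsa and count nuclear bodies per schizont. Record merozoite formation separately.
3. At a late smear time, incubate an aliquot of each culture with Hoechst 33342 for ten minutes at 37°C. Record the spots as "Hoechst foci". Keeping this count separate from the Giemsa count is the essential step.
4. Compare Hoechst histograms and mean intensity in the schizont population by flow cytometry.
5. Sort both counts into bins of 2–5, 6–10 and more than 10. This species usually makes 12–13 merozoites, so the top bin generally requires the final division.
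6. Start with 100 schizonts per stain and condition in each of three independent experiments. Compare knockdown with control within each stain.
7. Confirm that the stains roughly agree in segmented controls. If they disagree, correct the scoring first.

**Interpretation.**

| DNA content | Hoechst foci | Giemsa nuclei | Suggested defect |
|---|---|---|---|
| Low | Few | Few | Replication |
| Normal | Few | Few | Segregation |
| Normal | Many | Few | Final nuclear division |
| Normal | Normal | Normal | Segmentation alone |

Failure of only the last division should give up to about two foci per Giemsa nucleus.

**Limits.** Evidence for this discrepancy is thin, and Giemsa can merge crowded but separate nuclei. Report both counts as consistent with a particular arrest, and image the nuclear envelope before stating that division failed or finished.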